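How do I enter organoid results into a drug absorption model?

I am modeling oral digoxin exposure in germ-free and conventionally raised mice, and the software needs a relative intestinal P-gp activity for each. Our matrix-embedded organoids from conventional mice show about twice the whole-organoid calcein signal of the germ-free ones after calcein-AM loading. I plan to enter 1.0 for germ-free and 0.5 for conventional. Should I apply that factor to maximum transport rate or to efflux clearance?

Best answer: Apply it to neither, because your images do not establish whether the factor is below or above one.

Calcein-AM lights up when esterases hydrolyze it. A microbiota can raise intestinal carboxylesterase expression substantially while also raising P-gp, so your brighter organoids might be the stronger pumpers. Embedded organoids also normally have their apical side inward, so what they export remains in the picture. Entering 0.5 could reverse the predicted effect on exposure.

Normalizing to inhibited wells is no guarantee. In a simple kinetic description, inhibited over vehicle brightness equals 1 + p/(h + d), where p is pumping, h is hydrolysis and d is passive escape. Hydrolysis drops out only if it is much slower than escape.

Get your input from digoxin itself, which requires no enzymatic activation.

1. Assay esterase and P-gp expression at the passage you will use, along with initial calcein-AM hydrolysis per milligram of lysate protein. Direct evidence that esterases explain such brightness is thin, and this checks it in your material. Do not use the rates as a correction divisor.
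2. Seed each mouse's cells on separate permeable inserts. Confirm orientation with P-gp and apical marker staining, and check barrier integrity in each group.
3. Measure digoxin passage from apical to basolateral (A to B) and the reverse, with and without tariquidar. Cyclosporine A is less selective.
4. Calculate Papp = (dQ/dt)/(area × C0), using the linear transport rate and initial donor concentration. The efflux ratio is Papp(B to A)/Papp(A to B), and it should approach one under inhibition.
5. Compare the inhibitor-sensitive component across mice, and resolve any conflict with apical P-gp staining before fitting your model's efflux term to the transport data.

Meanwhile, run the model with factors on both sides of one and label the parameter as unmeasured.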